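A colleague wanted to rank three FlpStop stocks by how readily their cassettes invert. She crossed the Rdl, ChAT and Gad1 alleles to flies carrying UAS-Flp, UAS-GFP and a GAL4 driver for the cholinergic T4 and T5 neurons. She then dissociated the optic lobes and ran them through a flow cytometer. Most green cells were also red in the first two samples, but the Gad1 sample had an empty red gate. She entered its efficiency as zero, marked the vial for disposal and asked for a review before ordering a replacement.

Keep the vial, because an empty red gate is what a healthy Gad1 stock would be expected to give in these neurons. The ranking assumes that GAL4 and Flp are enough to turn any cassette red. However, the UAS-tdTomato sits inside the host gene, and it can stay completely dark in cells that keep that gene off. Cholinergic Mi1 neurons behave this way, labelling well with ChAT and Rdl alleles and not at all with Gad1 or VGlut. Changing from a microscope to a cytometer does not remove the problem.

The work should be completed as follows.

1. Check each host gene against transcript data or staining for T4 and T5. Gad1 marks cells that make GABA, whereas Rdl encodes a GABA receptor that cholinergic cells can express.
2. Write a separate prediction for each allele in these cells. Expect roughly 70–95% labelling for ChAT and Rdl, and little or none for Gad1.
3. Keep the independent GFP gate. For each brain, divide double-positive cells by all GFP-positive cells, and report this as a lower bound on inversion.
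4. Cross the Gad1 allele to nSyb-GAL4 with UAS-Flp, and image intact brains. A working stock should label many neurons in a pattern characteristic of the locus.
5. Alongside that cross, repeat the T4/T5 driver and Flp with the ChAT allele, which already labels these cells.

If both controls are red and the original pairing remains dark, record zero labelling as a valid result for that locus in those cells. Suspect the stock or cross if the broad driver also gives nothing. Suspect the driver, Flp or detection if ChAT fails.

Silencing is only a proposed explanation, resting on two loci in one cell type, and the cassette might instead fail to invert there. Before ranking Gad1 for inversion, she should sort the green cells and run orientation-specific PCR.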